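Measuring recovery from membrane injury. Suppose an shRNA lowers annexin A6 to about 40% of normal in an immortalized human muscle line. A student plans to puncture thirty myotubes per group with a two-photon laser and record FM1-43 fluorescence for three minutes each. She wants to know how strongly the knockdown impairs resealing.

In such cells, about half of short traces cannot be classified, so counting clear failures risks understating the effect. Yet roughly two thirds of wounded knockdown myotubes detach within an hour, against a tenth of wounded controls. Laboratories differ in their results, so she should check her own cultures.

She should map targets and unwounded neighbors on gridded dishes, including scrambled controls. At one hour, she should count missing cells and stain the rest for viability, because detachment alone does not prove failed repair. If traces are ambiguous and the extra loss requires wounding, she should report loss and viability beside the dye results.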